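A brain imager would naturally assume that blood only dims fluorescence slowly, so that a quick rise when a mouse runs must be neural. Yet through cleared skull, even a calcium-insensitive protein can brighten quickly, possibly because constricting vessels let more light pass. Mice carrying that protein are the informative control.

I also read about bacteria grown in brown wood hydrolysate. They can lighten it, probably by breaking down components, and the lost colour offsets the cloudiness used to measure growth. Uninoculated medium misses this. In both cases, the surroundings alter the reading in a way that an ordinary reference doesn't capture.

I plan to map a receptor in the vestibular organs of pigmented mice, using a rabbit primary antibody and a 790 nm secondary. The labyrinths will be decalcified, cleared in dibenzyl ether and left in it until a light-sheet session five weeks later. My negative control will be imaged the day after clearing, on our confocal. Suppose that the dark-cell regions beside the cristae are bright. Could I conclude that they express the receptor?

My control would not share the specimens' history, so anything the tissue acquires in the meantime would look specific. That day-old control is my uninoculated medium, and the bright patch could be my false neural response. I might assign a receptor to cells that lack it.

There is a nearby reason for suspicion. After one to two weeks in dibenzyl ether, the cochlear stria fluoresces nonspecifically at 647 and especially 790 nm, sometimes more strongly than the stain. Dark-cell regions are also pigmented, but the mechanism is unknown, so I cannot assume that they behave alike.

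The conclusion would have to wait. I will clear about three days before the session and image within a week, without rocking, alongside controls lacking primary antibody on the same instrument. I will also reimage those controls weekly. Rising dark-cell signal would indicate an artefact and set my storage limit, while signal confined to freshly cleared, fully stained tissue would support expression.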